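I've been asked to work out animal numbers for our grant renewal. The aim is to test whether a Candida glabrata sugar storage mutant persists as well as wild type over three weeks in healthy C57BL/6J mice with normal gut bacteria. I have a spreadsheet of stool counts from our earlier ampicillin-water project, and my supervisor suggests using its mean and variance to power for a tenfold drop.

Before calculating anything, I need the right baseline. Those counts came from mice with disrupted bacterial competitors, which inflates the burden and could mask this mutant's defect. Our aim requires untreated animals.

What would wild type do in them? It might hold near 10³ CFU/g of cecum through day 21, but only one facility supports that. Other labs can lose it within a week, and the difference is unexplained. If that happens here, a day 21 comparison tells me nothing.

So I'll budget for a pilot first: several cages of eight-week-old females, chow, plain water, one gavage of 10⁸ wild-type cells, and separate saline controls. I won't economize on dose, since a twentieth as much can be mostly gone in two weeks. I want a stool plateau, mostly positive ceca on day 21, and negative controls.

Plating 0.1 mL from 50 mg in 1 mL detects only 200 CFU/g, so a tenfold drop would fall below it. I'll plate more and base animal numbers on the fraction still positive, allowing for cage effects. If viable wild type clears despite sensitive plating, we must rethink the aim.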